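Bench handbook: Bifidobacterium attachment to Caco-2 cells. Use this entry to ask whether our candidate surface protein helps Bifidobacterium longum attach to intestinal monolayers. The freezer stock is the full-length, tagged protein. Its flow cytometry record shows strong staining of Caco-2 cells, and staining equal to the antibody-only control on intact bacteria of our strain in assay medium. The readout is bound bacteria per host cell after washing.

1. Read the binding record first. An added adhesin can raise attachment when it holds both a bacterium and a host cell. This stock binds only the host, so use it at full length in an ordinary competition assay. Truncation is unnecessary.
2. Prepare wells with 0.1, 1 and 10 µg/ml of the stock, and matching wells with an irrelevant protein, which controls for nonspecific effects.
3. Add the bacteria at the same time so that they compete for available sites. Incubate for an hour, wash and count.
4. Divide bacteria per cell by the matching control value to obtain R, which corrects for baseline adhesion. Report percent inhibition as 100 × (1 − R).
5. Read a decrease as blocking of sites that the bacteria use. Paralogs may share those sites, so confirm by deletion and complementation where feasible.
6. If counts stay level, check saturation and raise the dose as needed. No change at saturation suggests that other adhesins suffice on Caco-2, so try another line.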